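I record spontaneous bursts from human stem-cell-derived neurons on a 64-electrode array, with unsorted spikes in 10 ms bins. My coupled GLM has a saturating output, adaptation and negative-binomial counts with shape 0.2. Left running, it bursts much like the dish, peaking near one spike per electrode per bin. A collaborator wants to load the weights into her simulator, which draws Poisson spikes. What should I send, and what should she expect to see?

Send the count distribution along with the weights. With your parameters and plain Poisson draws, she should expect bursts that stay frequent and last longer.

You might predict fewer bursts, with less noise to trigger them. But the variance at mean count λ and shape r is λ + λ²/r, so the excess is slight during silence. At your peak it is six times the Poisson variance. Saturation makes large counts nearly useless there, while strings of empty bins can break the self-sustaining excitation. The noise seems mainly to stop bursts.

Ask her to draw g from Gamma(shape 0.2, scale 5), independently for every electrode and bin, and then sample Poisson(gλ). That recovers your distribution exactly. Refitting under a Poisson likelihood is a different change, which is likely to leave very few bursts because the new couplings apparently cannot sustain them.

These expectations rest on limited, qualitative evidence. If she cannot add the multiplier, run both samplers freely and report the differences in burst duration, size, interval and electrode activation order.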